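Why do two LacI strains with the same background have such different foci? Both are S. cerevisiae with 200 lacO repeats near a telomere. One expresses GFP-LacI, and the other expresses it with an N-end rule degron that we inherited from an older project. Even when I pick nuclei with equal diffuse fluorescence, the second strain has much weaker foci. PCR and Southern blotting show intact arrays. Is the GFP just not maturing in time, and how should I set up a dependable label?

The likelier cause is that fewer operators are occupied. Degrading bound LacI frees its site, so Kd,app = (koff + kdeg)/kon, where the constants describe dissociation, degradation and association. Because LacI dissociates slowly, turnover can dim unsaturated foci by an order of magnitude at equal background. Incomplete maturation should account for less than twofold. Longer exposures are a poor remedy, since a focus r times dimmer needs about r² times the exposure when background shot noise dominates.

Above all, use stable protein and control background with a weak promoter. Next, put GFP at the C-terminus, away from the DNA-binding domain, and use symmetric operators. Each can give a severalfold gain. Excluding nucleosomes helps much less.

Then calibrate each variant separately.

1. Image a range of expression levels at fixed settings, including unlabelled cells to correct for autofluorescence.
2. In each cell, integrate the background-subtracted focus and a surrounding ring within the nucleus.
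3. Find the plateau where foci stop brightening as background rises. Assume two molecules per operator, so N = 400 for you.
4. Calculate free concentration as C = N × (ring intensity/plateau intensity)/(ring area × depth of field × Avogadro's number), with the volume in litres.
5. Fit focus/plateau = Cⁿ/(Kd,appⁿ + Cⁿ), allowing n to vary. If all cells are saturated, you have only an upper bound on Kd,app.
6. Work at the lowest expression that comes near saturation.

Check that the plateau scales with operator number in a shorter array, and that your concentrations agree with tagged proteins of known abundance. If the plateau represents an incompletely filled array, you will overestimate Kd,app.

The rough sizes above rest on one degron in yeast, and direct interference by the tag has not been excluded. Measure your own brightness ratio instead of deriving it from half-life. The gap should largely close at saturating concentrations.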